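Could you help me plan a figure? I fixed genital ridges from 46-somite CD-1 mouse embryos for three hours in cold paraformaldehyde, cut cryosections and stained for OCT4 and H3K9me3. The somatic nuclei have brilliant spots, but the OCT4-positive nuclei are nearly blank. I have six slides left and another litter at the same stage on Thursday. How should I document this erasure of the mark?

Hold off on calling it erasure. Routine fixation can leave E11.5 germ cells blank while they still carry H3K9me3, and brilliant neighbours cannot exclude that. The remedy is more fixation, so skip antigen retrieval. Wash three spare slides in PBS, post-fix in 4% paraformaldehyde for 30 minutes at 37 °C, rinse and stain. Give the others ten minutes at room temperature, and image both sets identically. Use Thursday's fresh ridges for drying-down nuclear spreads. Claim loss only if the spreads and the fully post-fixed sections both show it. I expect the spots to reappear, somewhat weaker.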